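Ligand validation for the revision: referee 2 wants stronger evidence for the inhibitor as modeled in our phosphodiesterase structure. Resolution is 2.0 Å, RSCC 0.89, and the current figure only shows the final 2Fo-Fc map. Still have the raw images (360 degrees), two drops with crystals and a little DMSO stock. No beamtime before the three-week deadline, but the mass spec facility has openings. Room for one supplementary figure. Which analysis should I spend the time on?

Spend the time on a ligand omit map, because the referee's likely concern is model bias in your 2Fo-Fc map. An RSCC of 0.89 at 2.0 Å is reasonable, and your existing data should suffice.

Delete the inhibitor, refine with simulated annealing using the same free-R flags, and calculate mFo-DFc. If you kept the map from before the ligand was built, that is better still. For weak peripheral groups, add a polder map, labeled as such. Refine any plausible flipped pose or buffer molecule too, since "as modeled" questions the pose as well.

Make the figure two views of the omit density at 3 sigma beside the final map at 1 sigma, stating any carving radius. Put RSCC, occupancy and ligand versus pocket B-factors in the legend, and offer the referee coordinates and map coefficients.

Reprocess the images only if the omit density is marginal. With 360 degrees, you can probably drop radiation-damaged late frames, or look for an anomalous peak if the inhibitor contains a suitably heavy atom. LC-MS of the stock and washed crystals is worthwhile if identity or degradation is in question, but it cannot establish the pose. If one substituent remains unsupported, say so and soften any claims that depend on it.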